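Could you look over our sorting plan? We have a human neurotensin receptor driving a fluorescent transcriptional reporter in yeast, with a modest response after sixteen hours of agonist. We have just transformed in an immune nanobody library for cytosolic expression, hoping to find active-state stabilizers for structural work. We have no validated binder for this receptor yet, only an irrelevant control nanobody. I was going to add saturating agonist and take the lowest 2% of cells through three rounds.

The usual plan is to collect dim cells because these binders block G protein, but it overlooks changes in how much receptor reaches the surface. Human receptors often traffic poorly in yeast, and a coexpressed stabilizer can apparently chaperone them. Below reporter saturation, output fold change is roughly surface receptor fold change multiplied by the fraction of signaling retained per receptor. Good binders can therefore raise the response twofold to more than tenfold with no basal increase, while other pairs inhibit.

Since you have no benchmark, collect both tails with agonist and keep them separate. Leave the bright gate loose enough to retain twofold enhancers. Counter-sort that pool without agonist, keeping cells at control baseline to remove constitutive activators.

Retransform clones from both pools and compare them with your control at zero and maximal agonist. Confirm them with an unrelated receptor and an agonist-affinity shift.

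The chaperone explanation rests on limited, correlative evidence, and this sorting scheme is untested on libraries, so check whether surface receptor rises along with signal in your bright clones.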